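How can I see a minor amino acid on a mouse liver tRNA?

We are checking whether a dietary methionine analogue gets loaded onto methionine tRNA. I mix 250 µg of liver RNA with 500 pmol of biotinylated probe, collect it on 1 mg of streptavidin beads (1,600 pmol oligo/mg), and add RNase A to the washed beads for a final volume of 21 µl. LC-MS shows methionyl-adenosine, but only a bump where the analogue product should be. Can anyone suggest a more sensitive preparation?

Cut the beads to about 0.4 mg. The amount to start with is 1.25 times the probe divided by the rated oligo capacity, and 1.25 × 500 ÷ 1,600 is 0.39 mg.

You currently have capacity for over three times your probe. That feels safe when chasing something rare, but the product also has to be released into the liquid. With a digest this small, an oversized pellet can leave you with less than half the signal. The enzyme may work less well, or the beads may hold on to product.

Run the preparation this way:

1. Incubate your RNA and probe at 50°C for an hour in 500 µl of 2× SSC at pH 4.8.
2. Let it cool, bind it to the reduced quantity of beads, and wash with the same SSC.
3. Suspend the pellet in 10 µl of buffer. Digest for ten minutes at room temperature with 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate.
4. Stop with 2.2 µl of 50% trichloroacetic acid and spin. Spike a fixed aliquot with a constant amount of internal standard, and measure the liquid left over, as retained wash changes the total.
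5. For each product, add the 2′ and 3′ peak areas, divide by the standard area, and multiply by total supernatant volume over aliquot volume.
6. Include no-RNase and unrelated-probe controls. Your bump should vanish in both.

The best mass has not been mapped for different beads and tRNAs, so try 0.2, 0.4 and 0.8 mg, three tubes each, from one liver preparation. Follow the strong methionine product and settle on the smallest pellet that nearly maximizes it.

If the analogue is still faint, double the RNA before touching probe or beads, then hold that input constant between animals.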